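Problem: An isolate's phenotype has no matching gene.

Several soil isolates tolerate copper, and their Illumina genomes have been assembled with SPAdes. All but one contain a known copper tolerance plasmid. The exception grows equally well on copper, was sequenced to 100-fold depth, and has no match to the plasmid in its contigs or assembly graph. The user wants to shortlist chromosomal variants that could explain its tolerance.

Both negative searches examined products of the same graph simplification, which can erase a whole plasmid even at high depth. Before pursuing variants, align the trimmed reads to the plasmid and this isolate's assembly together. Compare the fraction of plasmid covered, and its median depth relative to the chromosome's, with confirmed carriers and noncarriers. Nearly full, carrier-like coverage means the plasmid is present and may explain the tolerance. Try recovering it with plasmidSPAdes, though failure does not exclude it. Turn to chromosomal candidates if the reads lack plasmid-specific coverage.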